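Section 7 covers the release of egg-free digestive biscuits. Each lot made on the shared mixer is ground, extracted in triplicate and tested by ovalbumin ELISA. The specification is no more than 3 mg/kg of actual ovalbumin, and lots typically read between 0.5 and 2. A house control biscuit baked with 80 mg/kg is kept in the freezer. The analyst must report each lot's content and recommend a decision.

1. Do not correct with the house control. Recovery near 80% there can drop to about 35% at specification, understating content twofold despite matching triplicates.
2. Bake references containing 0, 1.5, 3, 6 and 15 mg/kg by finished weight, adding egg beforehand. The decline is sparsely documented, so our biscuit needs its own measurements.
3. Extract these alongside lots and interpolate between bracketing readings, so that the correction matches the level.
4. Release only lots reading below an independent 3 mg/kg reference by more than the uncertainty, because smaller gaps may be noise.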